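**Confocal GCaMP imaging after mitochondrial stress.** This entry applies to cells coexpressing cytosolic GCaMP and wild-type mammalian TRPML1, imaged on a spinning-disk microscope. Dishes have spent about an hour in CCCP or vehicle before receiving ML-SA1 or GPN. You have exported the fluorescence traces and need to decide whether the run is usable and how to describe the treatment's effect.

**What may look wrong.** Treated cells can flash more brightly with ML-SA1 while responding weakly to GPN. Do not reject the run for this disagreement.

**Likely cause.** Mitochondrial ROS hold TRPML1 in a more active state. The resulting leak reduces the pool available to GPN, but easier opening lets the agonist discharge that pool more rapidly. Peak height can therefore climb even in cells overexpressing the channel.

**What to do.**

1. Confirm that the probes went onto separate, matched dishes in Ca²⁺-free medium with 1 mM EGTA.
2. Calculate (treated peak − treated baseline)/(vehicle peak − vehicle baseline) for each probe, using cells with comparable sensor expression.
3. If GPN falls below one and ML-SA1 exceeds one, report probable sensitization with ongoing leak.
4. If the agonist ratio does not rise, try less agonist or briefer stress before excluding sensitization.

**Remaining checks.** GCaMP is sensitive to pH, which CCCP and GPN can disturb, and GPN can draw on ER Ca²⁺. Cross-check with Fura-2, and confirm increased basal channel activity by whole-endolysosome recording.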